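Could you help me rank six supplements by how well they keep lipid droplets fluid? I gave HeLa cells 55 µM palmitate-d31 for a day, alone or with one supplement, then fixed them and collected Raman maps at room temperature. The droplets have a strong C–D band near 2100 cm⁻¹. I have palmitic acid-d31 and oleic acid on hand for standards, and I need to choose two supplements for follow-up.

First make phospholipid standards: dry spots of unlabeled dioleoylphosphatidylcholine (DOPC) mixed with deuterated dipalmitoylphosphatidylcholine (DPPC-d62) at DOPC/DPPC-d62 ratios of 0–8. These cover nearly the whole cellular range. Palmitate-only droplets can have a narrow, ordered band that your fatty acid mixtures miss even as you vary their ratio, distorting your ranking's baseline.

Fit each droplet to the interpolated series plus background, and rank supplements by the increase in fitted ratio, which indicates disorder rather than viscosity. Expect controls near pure DPPC-d62, flag peaks below its wavenumber as out of range, and treat high ratios as ties.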